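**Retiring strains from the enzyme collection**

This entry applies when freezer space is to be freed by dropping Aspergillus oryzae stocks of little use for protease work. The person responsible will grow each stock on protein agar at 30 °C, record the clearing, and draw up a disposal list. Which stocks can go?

Scoring straight from the incubator can put producers on the disposal list, because their colonies cover their halos.

1. Spot 1,000 conidia on nitrate-free Czapek-Dox with 1% skim milk, which helps reveal weak activity. Include a known producer to check the plates.
2. Grow for 3 days at 30 °C, mark the margins, and hold for 7 days at 4 °C to make halos readable. This timing is workable, but not proven better than earlier readings or other holds.
3. Measure colonies and clearing. Weak producers can remain blank, so discard negatives only after a supernatant assay agrees.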